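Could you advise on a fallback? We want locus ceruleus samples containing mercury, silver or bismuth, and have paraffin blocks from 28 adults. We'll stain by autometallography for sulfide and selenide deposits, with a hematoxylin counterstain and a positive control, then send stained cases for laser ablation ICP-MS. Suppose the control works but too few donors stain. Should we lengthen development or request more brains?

Consider first how a donor gets into your study: through one reaction that recognises particular forms of the target. Any such gate turns away the other forms as though nothing were there. On protein blots, antibodies can stain a free HIV envelope subunit strongly yet miss the precursor containing it, although nobody knows why.

Your stain is extremely sensitive, but only to reactive inorganic deposits, and your control vouches only for those. Ablation responds to the element in any compound. You may therefore be setting aside usable donors.

Map your unstained cases before trying either option. The evidence is modest, but expect half or more to show a metal, most often silver, probably in a form that won't develop. Use adjacent sections, record silver-107, mercury-201 and bismuth-209, and score without seeing the stains. Keep staining everyone too, since ablation misses sparse deposits. For double positives, the map only offers candidates. Before calling the grains silver, pretreat another section with potassium cyanide, under your cyanide safety rules, and restain. Loss supports silver, while persistence points to mercury or bismuth.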